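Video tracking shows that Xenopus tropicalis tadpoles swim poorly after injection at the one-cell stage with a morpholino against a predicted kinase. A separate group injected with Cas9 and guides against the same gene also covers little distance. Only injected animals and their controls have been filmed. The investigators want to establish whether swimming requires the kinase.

Each swimming deficit combines target loss with reagent damage. Because many kinds of damage impair swimming, both deficits can appear when target loss contributes nothing. Agreement therefore cannot establish a requirement.

To isolate target loss, breed tadpoles carrying two independent, sequenced null alleles and track them identically. A matching deficit supports a requirement, ideally confirmed by rescue.

If they swim normally, isolate reagent damage by injecting nulls alongside wild types. Compensation predicts protected nulls. A deficit that persists without a functional target is that reagent's artifact.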